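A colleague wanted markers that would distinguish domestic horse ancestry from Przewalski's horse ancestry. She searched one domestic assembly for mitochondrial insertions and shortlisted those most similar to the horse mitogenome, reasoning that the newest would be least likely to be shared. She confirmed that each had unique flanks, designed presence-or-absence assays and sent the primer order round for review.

The order should wait, because the shortlist depends on identities from a single assembly. An old, properly placed insertion can apparently acquire true mitochondrial bases during assembly, moving from around 90% to 98% and seeming a fifth of its age. Both kinds of horse would probably carry it. The mechanism is unproven, but each candidate is easily checked. She should locate its flanks in independent domestic and Przewalski's assemblies and tabulate every copy's identity to the same mitogenome. High outliers need resequencing from the flanks. She should keep candidates whose sequences agree and whose flanks join cleanly in several Przewalski's genomes.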